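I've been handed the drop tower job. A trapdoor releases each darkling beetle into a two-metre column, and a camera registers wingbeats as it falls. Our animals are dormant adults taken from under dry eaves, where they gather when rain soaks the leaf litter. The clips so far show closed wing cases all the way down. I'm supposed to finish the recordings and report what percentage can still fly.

These beetles moved to get away from wet litter, yet the tower offers only a fall. That amounts to tossing, which dormant fliers can ignore entirely, so I could wrongly report total flight loss. I'll aim the camera at a wet earthen tile instead, half sunk in a tray of water and clear of its edges. Wet footing should make them leave, and the surrounding water should make them use their wings. I'll load about 20 and count takeoffs, logging water entries apart. The method is thinly tested, so I'll pilot it and label stayers only as "no flight seen".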